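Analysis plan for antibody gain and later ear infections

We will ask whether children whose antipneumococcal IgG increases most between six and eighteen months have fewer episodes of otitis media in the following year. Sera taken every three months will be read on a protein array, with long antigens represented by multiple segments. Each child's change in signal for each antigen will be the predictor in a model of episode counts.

Before defining predictors, we will graph each segment's normalised log signal by age. An antigen's brightest segment can remain high while the rest change, as ZmpB's does in heavily colonised infants. Its maximum would then register almost no gain, and averaging could leave little more, so the infection model could miss a developing response. Antigens with parallel segments will receive one score, and a sole responding segment will stand alone. Where a steady dominant segment sits above changing ones, we will model and report the dominant region and the others separately.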